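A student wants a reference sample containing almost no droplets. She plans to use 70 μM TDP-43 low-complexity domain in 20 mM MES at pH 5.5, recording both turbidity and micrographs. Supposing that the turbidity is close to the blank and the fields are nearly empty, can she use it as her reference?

1. Turbidity depends on droplet size as well as number, so a low value alone is ambiguous.
2. That matters for this domain dissolved from powder in weak phosphate, where 200 μM looks clearer than 100 μM. There, a clear sample calls for imaging a dilution before adding protein.
3. Her condition is 70 μM in MES at pH 5.5, which gives very few droplets, and nearly empty fields would confirm this directly.
4. The ordinary reading therefore follows. She should record very few droplets and use the sample as her reference.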